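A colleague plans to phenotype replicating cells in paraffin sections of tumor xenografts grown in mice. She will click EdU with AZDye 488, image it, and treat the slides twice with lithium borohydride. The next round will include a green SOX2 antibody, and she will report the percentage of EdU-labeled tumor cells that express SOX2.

A quick count could mistake leftover EdU fluorescence for SOX2. This clicked dye survives two borohydride treatments in paraffin sections of mouse intestine, so xenografts need checking.

She should image one clicked section, bleach it, and reimage that field before restaining, at both the EdU and SOX2 settings. A Cy3 antibody on the section should disappear; otherwise, she should repeat with fresh borohydride. If EdU-positive nuclei reach background at the SOX2 settings, her plan stands. If they outshine their neighbors, she should image SOX2 first, bleach, verify its removal, and click afterward.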